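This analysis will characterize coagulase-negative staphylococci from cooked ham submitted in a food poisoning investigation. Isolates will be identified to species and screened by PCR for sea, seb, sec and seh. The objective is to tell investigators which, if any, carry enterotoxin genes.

Carriage calls will rest on abundance, because these organisms can yield faint, sequence-correct bands from template a thousand to millions of times below carrier levels, and traces can survive five colony purifications.

Each positive will undergo duplicate target and single-copy tufA qPCRs on 100 ng of DNA alongside a verified carrier. Valid runs require clean negatives and normal tufA. Targets undetectable or about ten or more cycles late after normalization will be recorded only as PCR signals. Intermediates will be retested from several colonies. Only isolates near or above the carrier's normalized level will be reported as carriers.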